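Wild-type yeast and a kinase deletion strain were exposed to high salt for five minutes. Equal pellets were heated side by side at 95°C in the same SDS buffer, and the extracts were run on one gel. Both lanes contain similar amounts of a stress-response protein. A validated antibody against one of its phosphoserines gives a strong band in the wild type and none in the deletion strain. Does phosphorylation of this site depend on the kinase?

Within the linear range, the phospho-to-total ratio is R = k × f × s, where k reflects detection efficiency, f is the fraction phosphorylated, and s is the fraction of phospho-signal surviving preparation relative to total protein.

Hot SDS can occasionally push s toward zero. A blank then says nothing about f, and calls for comparison with unheated bead lysis. Here, identically extracted wild-type cells give a strong band, so s is adequate. The shared factors cancel, giving R(mutant)/R(wild type) = f(mutant)/f(wild type).

Read the blot normally. Detectable phosphorylation depends on the kinase, directly or indirectly.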